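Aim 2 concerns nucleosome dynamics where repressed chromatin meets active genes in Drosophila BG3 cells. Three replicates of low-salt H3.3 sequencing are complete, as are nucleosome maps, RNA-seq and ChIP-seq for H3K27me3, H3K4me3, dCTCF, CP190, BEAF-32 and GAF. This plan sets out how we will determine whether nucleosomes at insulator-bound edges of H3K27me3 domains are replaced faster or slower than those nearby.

We will add CATCH-IT labeling of new histones and take the direction of turnover from it. H3.3 alone could invert the answer, because it peaks at dCTCF-bound boundaries where labeling is locally reduced. That pattern is known only from averages in one fly line, so we will check it in BG3.

1. We will score input-normalized H3K27me3 in 200 bp bins as T = (L − R)/√min(L, R), with flank means L and R floored above zero. Candidates must pass a resampled-bin threshold using 4 kb flanks, and each will be centered on the maximum of |T(4 kb) × T(600 bp)|.
2. Edges will be oriented alike, verified against H3K4me3 and expression, and grouped by proteins within 1 kb, retaining non-boundary sites for comparison.
3. For each group, labeling at the H3.3 peak will be compared with its flanks, before and after accounting for nucleosome occupancy. GAF sites, where both signals rise, will be the positive control.

Should labeling fail, we will report H3.3 enrichment without implying faster exchange.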